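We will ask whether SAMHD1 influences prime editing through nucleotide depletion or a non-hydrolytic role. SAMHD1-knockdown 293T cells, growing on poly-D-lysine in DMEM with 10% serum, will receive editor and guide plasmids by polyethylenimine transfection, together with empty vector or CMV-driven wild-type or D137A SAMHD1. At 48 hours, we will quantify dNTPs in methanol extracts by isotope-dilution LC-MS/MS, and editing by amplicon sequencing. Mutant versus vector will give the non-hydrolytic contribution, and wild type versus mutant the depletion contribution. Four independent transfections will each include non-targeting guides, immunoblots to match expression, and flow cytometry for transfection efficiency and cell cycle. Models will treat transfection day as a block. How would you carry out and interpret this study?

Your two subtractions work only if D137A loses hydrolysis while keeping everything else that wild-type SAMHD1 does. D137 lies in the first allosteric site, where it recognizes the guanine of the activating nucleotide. Replacing it weakens activation and tetramer assembly, but leaves the catalytic residues intact. Will an enzyme that is merely hard to switch on stay off in your cells? CMV-driven expression makes it abundant, which favors assembly. Cells also contain plenty of GTP, and a knockdown leaves some normal subunits that might partner with it. None of these is certain to restore activity, but even slow hydrolysis by abundant protein could lower dNTPs over 48 hours, however inactive the purified mutant looks.

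D137A would then fall between vector and wild type. Mutant versus vector would count depletion as a non-hydrolytic effect, while wild type versus mutant would understate depletion. You could infer a second mechanism where there is only one, and matched immunoblots would not help, because they report abundance rather than activity. Evidence on this mutant in cells is mixed between laboratories, so check it in your own extracts.

I would base both subtractions on a catalytic-site mutant such as D207N at matched expression, since better activation cannot repair a broken active site. Before interpreting editing, use your four transfections to confirm that each dNTP stays at the vector level with D207N and that wild type lowers the pools. Read the D137A arm as potentially partly active.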